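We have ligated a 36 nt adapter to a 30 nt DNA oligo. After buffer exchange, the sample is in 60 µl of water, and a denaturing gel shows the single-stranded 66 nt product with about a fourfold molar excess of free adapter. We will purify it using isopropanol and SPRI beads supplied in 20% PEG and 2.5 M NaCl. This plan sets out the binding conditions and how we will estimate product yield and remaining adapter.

The eluate's composition arises from each strand's starting amount multiplied by its own recovery. Assuming that abundant isopropanol captures all oligos reasonably well would greatly overstate adapter carryover, because most DNA below 40 nt stays dissolved near 40% isopropanol.

We will use 38% isopropanol at 7.5% PEG, where nearly nine-tenths of the product should bind, against roughly a twentieth of the adapter. The fourfold adapter excess should thus fall to around one adapter per five products. Raising isopropanol to 51% would add little product while capturing most of the adapter.

Total volume follows V = X/(0.625 − Q/100), with X = 60 µl and Q = 38, giving 245 µl. We will add 92 µl of beads (0.375V) and 93 µl of pure isopropanol (0.38V).

Before committing the sample, we will test each species alone at 35%, 38% and 41%, calculating recovery as eluted mass over input mass by fluorometry. We will adopt the lowest concentration giving adequate product. Because strands can bind differently in mixtures, final purity will be judged by electrophoresis.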